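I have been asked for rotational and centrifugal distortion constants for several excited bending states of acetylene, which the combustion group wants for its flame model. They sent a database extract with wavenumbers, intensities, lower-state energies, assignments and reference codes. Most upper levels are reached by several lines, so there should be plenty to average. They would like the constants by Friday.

The constants come from term values, E″ + ν, averaged by upper level. Upper J comes from the branch letter, and a database can have that wrong on a large share of otherwise good lines. An error of one in J drops a term value into a group about 2BJ away, nearly 50 cm⁻¹ at J = 20 here. With enough intruders, even medians fail. I have no evidence that acetylene is affected, so I will measure the rate before fitting.

I will follow the reference codes to the parent list, set aside incomplete assignments, and put intensities on the same temperature and abundance basis. The essential step is pairing lines without branch, upper J or upper parity. I will require identical lower states, wavenumbers within 0.005 cm⁻¹ and intensities within a factor of two, then vary those limits to check stability.

Where upper labels conflict, the allowed trusted level matching E″ + ν decides. After reading some raw records to rule out my parser, I will correct branch and parity, saving the originals. Then I can group, average the empirical positions only, and fit.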